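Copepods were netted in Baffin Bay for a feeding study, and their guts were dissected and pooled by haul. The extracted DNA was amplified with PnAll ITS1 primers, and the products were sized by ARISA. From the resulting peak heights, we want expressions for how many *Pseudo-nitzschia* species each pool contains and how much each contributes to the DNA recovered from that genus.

A peak arises from any template the primers amplify. Here that includes *Fragilariopsis oceanica*, at 190 bp, and possibly other polar genera. Total signal is therefore S = T + F + U, where T comes from confirmed targets, F from *F. oceanica* and U from unidentified peaks.

A species with signal h has the desired proportion p = h/T. Dividing by everything instead gives

h/S = p(1 − f), where f = (F + U)/S.

Thus, if half the signal is *F. oceanica*, every proportion halves. Peak counting likewise turns R species into R + 1. Size filtering fixes neither error, because 190 bp is within the genus's range.

To obtain T, calibrate against sequenced products at 1 bp resolution and sum the verified target sizes. These are 142, 147, 150, 151, 168, 178 and 180 bp in Alaskan waters and need local confirmation by sequencing. R counts those present, merging the *P. seriata* genotypes at 150 and 151. When T = 0, R = 0 and p is undefined.

Because U might contain targets, also calculate h/(T + U) and an upper richness including unidentified peaks, sequencing any that affect conclusions. Report F/S and U/S separately. These ratios measure amplified copies rather than cells eaten.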